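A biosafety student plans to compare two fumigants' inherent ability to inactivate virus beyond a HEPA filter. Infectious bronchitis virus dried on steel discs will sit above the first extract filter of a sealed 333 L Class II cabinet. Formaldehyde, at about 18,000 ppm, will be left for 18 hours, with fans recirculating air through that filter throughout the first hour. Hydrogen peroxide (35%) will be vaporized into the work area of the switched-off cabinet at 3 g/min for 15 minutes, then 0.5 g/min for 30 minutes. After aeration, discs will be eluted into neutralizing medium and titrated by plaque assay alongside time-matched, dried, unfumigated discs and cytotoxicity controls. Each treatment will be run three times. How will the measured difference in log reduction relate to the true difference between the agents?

The cabinet is switched off during the peroxide runs, although the discs sit on the far side of a HEPA filter. Formaldehyde is driven through that filter for an hour, whereas peroxide must arrive mainly by diffusion and weak convection.

That would matter little if peroxide spread readily and persisted long enough to equilibrate, but it condenses, adsorbs and decomposes on surfaces, and a pleated filter offers an enormous surface. The cycle delivers 60 g of solution into a space that holds only roughly 6 g of water vapour at room temperature, so much of it will condense in the work area. The discs will probably receive only a small fraction of the exposure below the filter. Formaldehyde also gets 18 hours of contact, against 45 minutes of peroxide injection, which pushes the comparison the same way.

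The measured difference will therefore be biased in formaldehyde's favour. Peroxide could give a poor log reduction even if it would inactivate the virus completely on reaching it. The drying and cytotoxicity controls cannot reveal this, and three runs will simply repeat the bias.

The student should circulate air through the filter in both treatments, measure fumigant concentration beside the discs, and add discs in the work area to separate penetration from inactivation. Comparing inherent activity also requires several exposure times at known concentrations. As planned, the experiment compares only two fumigation procedures.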